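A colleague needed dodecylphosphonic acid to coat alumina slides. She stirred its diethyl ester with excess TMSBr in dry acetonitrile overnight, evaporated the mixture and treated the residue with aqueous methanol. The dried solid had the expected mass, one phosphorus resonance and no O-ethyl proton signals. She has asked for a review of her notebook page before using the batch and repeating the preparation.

Use the batch and keep the procedure as written. Ethyl bromide from this cleavage becomes a concern when it shares the flask with a nucleophile, such as an amine that has just lost its Boc group. In that case, omitting base is unreliable protection, and mercaptopropyl silica plus triethylamine is advisable. Her compound carries only a hydrocarbon chain, so there is no amine to ethylate, and the ethyl bromide simply leaves during evaporation. Additives would only create extra purification work. Her usual checks support proceeding to the coating.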